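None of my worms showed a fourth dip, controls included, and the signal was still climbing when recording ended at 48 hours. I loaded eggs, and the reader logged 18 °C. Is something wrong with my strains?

Your strains are most likely fine, and the recording simply ended too early. Eggs can take 12 hours or more to hatch at 18 °C, and larvae then need roughly 55 to 65 hours to finish the fourth molt. At 48 hours I would expect them to be around L3 or early L4, which fits a climbing signal and the same result in the controls.

For the next run, I would do the following:

- Record for 96 hours at 18 °C, or longer for slow mutants, and stop only once the controls are well past their fourth dip.
- If your strains tolerate it and you want a shorter run, use about 80 hours at 20 °C or 60 hours at 25 °C. Check that the reader can hold that temperature, since many cannot cool.
- Measure timing from hatching, seen as the first sharp rise in signal, because eggs differ in age at loading.
- Use a breathable seal and fill the outer wells with buffer to limit evaporation.

The molts you have already recorded are still usable. If you kept the plate, look for adults a day or two after the run ended, which would confirm normal development. Only if the controls stall in a longer run would I start checking food supply and aeration.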